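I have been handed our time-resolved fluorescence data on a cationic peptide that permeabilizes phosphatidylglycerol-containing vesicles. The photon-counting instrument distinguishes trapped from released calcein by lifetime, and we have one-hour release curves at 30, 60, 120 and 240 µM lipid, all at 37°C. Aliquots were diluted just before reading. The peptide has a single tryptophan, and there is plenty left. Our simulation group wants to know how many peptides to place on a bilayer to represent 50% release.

They need a physical count of bound peptide per lipid, x. I could fit the half-release doses to P = x(L + W/K), where P is total peptide, L is lipid, K is the mole-fraction partition coefficient and W is 55.3 M water. But that equi-activity fit gives only apparent values. Even a straight line can return a K several times the tryptophan-derived one. Lifetime detection does not help, because I am still observing irreversible efflux, which may depend on several events after binding.

I need to measure free peptide, so this is my plan.

1. I will make dye-free samples at all four lipid concentrations, with doses bracketing half release. The concentrations before dilution are the ones to copy, along with buffer, temperature and incubation time.
2. I will excite at 280 nm and collect whole emission spectra while stirring, remembering that equilibration can take the full hour. Then I will subtract matching vesicle blanks.
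3. I will fit a known concentration of peptide in buffer with one log-normal band, expecting a peak near 355 nm.
4. I will fit each sample with two such bands. The free band keeps the reference position and width, while its amplitude and all three bound-band parameters float. This needs no fully bound standard.
5. I will calculate free peptide as F = reference concentration × (sample free-band amplitude / reference amplitude), followed by x = (P − F)/L and K = xW/F.
6. I will interpolate to each half-release dose. K can change non-monotonically with peptide or lipid, so I will not impose one value.

Before sending numbers, I will confirm that the bound band is blue-shifted, near 330–335 nm if the tryptophan is buried, and that x lies between zero and P/L. I will also check these samples for aggregation by dynamic light scattering. The disagreement between methods rests on little evidence, so only my own spectra can show its direction and size here.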